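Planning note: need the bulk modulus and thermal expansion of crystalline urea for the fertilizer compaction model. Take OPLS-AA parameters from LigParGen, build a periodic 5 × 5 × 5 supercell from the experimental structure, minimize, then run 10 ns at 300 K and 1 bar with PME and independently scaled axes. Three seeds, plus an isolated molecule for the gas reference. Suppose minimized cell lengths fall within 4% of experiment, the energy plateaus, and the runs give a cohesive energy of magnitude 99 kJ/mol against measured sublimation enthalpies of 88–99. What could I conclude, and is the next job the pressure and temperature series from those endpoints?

The 250 molecules start in urea's tetragonal lattice, in head-to-tail hydrogen-bonded chains along c. Minimization takes them only to the nearest local minimum, and symmetric forces tend to preserve a symmetric starting point. Cell lengths within 4% therefore tell me that the model has a stationary structure near experiment, but little about whether it survives heating.

Next they get 10 ns at 300 K with each axis free to move. Now molecules can rotate, exchange hydrogen-bond partners and settle into another packing while the box changes shape around them. That is a real risk with automatically assigned parameters from a force field developed mainly for liquids. Periodicity removes any surface to evaporate from, and PME handles the long-range electrostatics, but neither prevents rearrangement. The energy would plateau in the new packing too, and all three seeds could make the same transition.

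Would the cohesive energy give it away? Subtracting the isolated molecule tells me how strongly the final solid is bound, and another hydrogen-bonded packing could lie within a few kJ/mol. Even melting urea costs only about 14 kJ/mol, comparable to the spread of the measurements. Adding RT to the 99 gives a sublimation enthalpy near 101.5 kJ/mol, slightly high but reasonable. So I could conclude that the model gives roughly the right cohesion for whatever phase it reached.

That phase is what the series would inherit. Compressibility and expansion depend on how the hydrogen bonds are oriented, so a rearranged solid could yield smooth, reproducible curves for the wrong material. The only structural comparison so far comes before the dynamics, although the missing evidence would already be on disk.

The next job is to compare the last few nanoseconds of each run with the room-temperature crystal, looking at average cell lengths, equality of a and b, carbonyl alignment along c and hydrogen-bond partners. If the experimental packing survives in all three, launch the series from those endpoints. If it does not, switch to parameters developed for crystalline urea and require them to pass the same comparison first.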